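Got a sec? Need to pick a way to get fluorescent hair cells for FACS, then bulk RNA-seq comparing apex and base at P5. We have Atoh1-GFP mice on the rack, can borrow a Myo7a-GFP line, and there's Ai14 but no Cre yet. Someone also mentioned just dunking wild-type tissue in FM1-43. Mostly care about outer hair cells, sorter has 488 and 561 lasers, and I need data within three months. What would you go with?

I'd use your Atoh1-GFP mice, since they're breeding-ready and work with the 488 laser. Check a P5 cochlea first, because GFP fades from the base and can label some supporting cells. If the base is dim, gate it separately against GFP-negative tissue.

- Pool four to six pups per replicate, aiming for four replicates of paired apex and base. Sort live singlets through a 100 µm nozzle into lysis buffer and use a low-input kit.
- GFP captures inner hair cells too, so expect roughly three-quarters outer hair cells at best. Check Slc26a5, Ocm and Slc17a8, remembering that maturation also differs along the cochlea.
- Skip Myo7a-GFP unless you can confirm basal outer hair cell labeling. The standard Myo7a promoter is essentially off there, so your basal sample would be mostly inner hair cells.

Ai14 needs a Cre import and cross, which is too tight for three months. FM1-43 is a last resort because uptake depends on transduction maturity, biasing precisely your comparison.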